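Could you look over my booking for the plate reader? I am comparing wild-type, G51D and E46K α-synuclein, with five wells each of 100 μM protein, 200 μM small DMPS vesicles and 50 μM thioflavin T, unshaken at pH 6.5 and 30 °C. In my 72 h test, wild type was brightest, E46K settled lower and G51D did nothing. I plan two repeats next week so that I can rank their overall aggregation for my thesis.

The customary approach is to stop when the curves flatten and compare heights, but here that can give you the ranking backwards. G51D can lie quiet for about 200 h, and E46K can climb in stages beyond 300 h. Both can end up 50 or more times brighter than wild type.

Book 600 h and read every 20 minutes for at least 400 h, in a foil-sealed nonbinding plate with 0.01% sodium azide. Set one gain that puts wild type's plateau below 1% of the range. Take an initial circular dichroism spectrum, and reserve wells for spectra and electron microscopy at 200, 400 and 600 h, since structure keeps changing during flat stretches.

After 400 h, consider stopping only once all three have risen and held steady for 100 h. That criterion is unvalidated and the timings come from one laboratory, so extend the run if needed. Report every transition and the ranking at several times. Confirm late rises structurally and with new protein preparations, and measure soluble protein before claiming greater yield.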